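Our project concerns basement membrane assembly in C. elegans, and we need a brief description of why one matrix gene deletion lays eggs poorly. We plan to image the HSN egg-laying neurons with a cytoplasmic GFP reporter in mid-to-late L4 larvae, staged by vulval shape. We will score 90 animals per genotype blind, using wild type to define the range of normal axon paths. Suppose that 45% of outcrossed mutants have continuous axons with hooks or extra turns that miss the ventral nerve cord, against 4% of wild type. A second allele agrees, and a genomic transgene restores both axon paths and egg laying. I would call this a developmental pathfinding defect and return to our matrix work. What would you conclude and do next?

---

About 40 of 90 mutants are abnormal, against about four wild-type animals. That gap is roughly seven standard errors, and scoring is blind, so neither chance nor observer bias is a credible explanation. Outcrossing, a second allele and genomic rescue likewise dispose of a background mutation.

The strongest alternative for a matrix gene is that axons grow correctly and are displaced later, since basement membrane also holds neurons in place against body movement. Timing largely decides this. From known HSN development, the axon grows ventrally around late L3 to early L4, then extends forward along the cord during L4. Imaging therefore follows the guidance decision by hours, before days of adult movement or any strain from retained eggs. Very rapid displacement remains conceivable, but slippage would more naturally shift or bow an otherwise correct route. Hooks and extra turns that miss the cord fit an error made during outgrowth.

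Slow development could make a normal, unfinished axon appear to miss its target. Staging by vulval shape corrects for a general delay, however, and an HSN that merely lagged would have a short axon on the usual course. Degeneration should produce beading or breaks, whereas these axons are continuous. The reporter is shared with wild type, so its own contribution is reflected in the 4% baseline.

The link to egg laying is less tight. HSNs are known to drive that behaviour, and misrouting is a plausible contributor, but the transgene would also repair any vulval or muscle defect caused by the deletion. Joint rescue thus assigns both phenotypes to the gene without showing that one wholly explains the other. Separating those contributions would take weeks and would change neither the anatomical description nor the matrix project.

The proposed reading can be accepted with good confidence. Report a developmental HSN pathfinding defect that probably contributes to the poor egg laying, and return to the matrix work without further experiments.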